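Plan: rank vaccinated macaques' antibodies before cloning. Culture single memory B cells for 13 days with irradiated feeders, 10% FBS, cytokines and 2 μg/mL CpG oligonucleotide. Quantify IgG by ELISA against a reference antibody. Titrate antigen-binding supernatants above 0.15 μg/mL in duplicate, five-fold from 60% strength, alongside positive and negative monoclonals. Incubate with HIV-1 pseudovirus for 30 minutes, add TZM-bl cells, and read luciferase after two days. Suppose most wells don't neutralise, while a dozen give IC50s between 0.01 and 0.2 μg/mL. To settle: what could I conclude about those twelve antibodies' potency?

I'll picture one antibody molecule. It is secreted, probably during the second week, and waits several days at 37 °C in buffered, serum-rich medium, which IgG tolerates well. Serum protein limits its loss to plastic during dilution. It then meets virus for thirty minutes and stays present during infection, just as a purified antibody would. I see little reason for it to arrive inactive.

Could its companions in the crude supernatant be doing the work? CpG with a phosphorothioate backbone can inhibit HIV entry, and spent medium can depress the reporter cells. At 60% strength I would carry over at most 1.2 μg/mL CpG, roughly 0.15 μM, so some effect at the top point is conceivable. But every well received the same CpG, feeders and cytokines, and most don't neutralise. Those wells are effectively matched medium controls. To create twelve false hits, the background would have to halve infection in those wells while sparing the rest, which is unlikely.

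Is there enough IgG to measure potency? A well at the cutoff supplies 0.09 μg/mL at the top point, followed by 0.018 and 0.0036, which brackets an IC50 of 0.01. An IC50 of 0.2 needs a supernatant containing at least about 0.33 μg/mL, or it is an extrapolation. Low yield therefore mainly hides weaker antibodies. Error in the ELISA passes directly into the IC50, and together with five-fold steps I would allow roughly two- to threefold uncertainty. That can swap neighbours but is small against a twentyfold range.

I would conclude that these twelve are potent neutralisers of this pseudovirus, and expect the cloned antibodies to give IC50s within a few-fold of the supernatant values. The ranking is good enough to choose clones, with close values treated as ties. It doesn't establish breadth, or that the low-yield negative wells lack activity.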